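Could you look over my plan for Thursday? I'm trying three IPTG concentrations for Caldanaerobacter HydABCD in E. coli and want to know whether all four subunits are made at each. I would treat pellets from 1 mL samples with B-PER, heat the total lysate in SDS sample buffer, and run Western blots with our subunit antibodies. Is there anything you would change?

B-PER is fine for this. It becomes a problem when you need HydABCD to function, because it yields protein that purifies but hardly turns over. For activity work I would send you to the full sonication procedure, with 1 mM DTT, 2 mM FMN, nitrogen-saturated buffer and argon flushing, which gives better than forty times the hydrogen-oxidising rate with dye. Your samples are going into hot SDS, though, and the antibodies will detect the chains whether or not the enzyme was active beforehand.

Record each culture's optical density and adjust the lysis volumes so that the samples represent equal cell densities. Lyse as planned, and take the blot samples before any spin so that insoluble subunits are included. Add reducing sample buffer, heat, and load equal amounts alongside uninduced and empty-vector controls. Check the transfer with a total protein stain, then probe for each subunit at its expected size.

Use B-PER on Thursday, and carry forward the IPTG concentration that gives clear bands for all four.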